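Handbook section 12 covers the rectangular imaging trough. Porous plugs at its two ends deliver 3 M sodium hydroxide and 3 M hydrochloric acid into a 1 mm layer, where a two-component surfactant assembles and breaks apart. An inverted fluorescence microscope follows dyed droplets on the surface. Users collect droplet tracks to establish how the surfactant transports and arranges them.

1. Record the complete mixture, then omit each component in turn at unchanged depth and delivery. Such strong feeds can circulate the layer themselves, so motion away from the base does not establish Marangoni driving.
2. Score flow speed and droplet aggregation separately, because the surfactant may cause only aggregation. Whatever survives both omissions does not need it.
3. Match both feeds to the bath's density with a barely surface-active additive. Buoyancy is only a candidate until tested, and flow that it drives should fade.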